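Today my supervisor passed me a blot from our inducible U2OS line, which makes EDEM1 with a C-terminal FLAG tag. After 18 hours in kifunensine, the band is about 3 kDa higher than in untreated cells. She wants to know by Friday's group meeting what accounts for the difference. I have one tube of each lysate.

Most people would start by counting mannoses, and five glycans keeping four each gives 3.2 kDa. But an uncleaved signal sequence weighs about that too, and EDEM1 cleaves its own slowly. After long treatment, overexpressed EDEM1 can stay high even without N-glycans, though delayed cleavage remains an unproven explanation. I'll run both denatured lysates with and without complete PNGase F digestion, digests adjacent. Whatever part of the gap disappears, I can assign to glycans. If any survives, I'll report on Friday that mannose is not the whole explanation.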